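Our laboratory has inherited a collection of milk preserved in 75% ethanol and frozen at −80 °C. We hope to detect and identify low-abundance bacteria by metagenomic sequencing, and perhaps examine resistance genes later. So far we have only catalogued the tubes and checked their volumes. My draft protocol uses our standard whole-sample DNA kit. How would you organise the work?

Make selective removal of host DNA your starting method. Your standard kit will probably spend more than nineteen reads in twenty on the animal. People often assume that ethanol leaves bacteria too damaged to withstand the nuclease step, yet depletion can still raise their read share substantially.

For each preparation, mix 4 mL of thawed sample and collect the pellet at 16,000 × g. Draw off all the supernatant and resuspend in 200 µL of PBS. Carry out HostZERO depletion, then bead beat in a precooled mill at 50 Hz for 3 minutes and finish the extraction. If the DNA is below 2 ng/µL, put a fixed 50 µL into TruSeq Nano. Verify Kraken2 target assignments with BLAST.

Test this before committing the collection, because ethanol tolerance rests on a single organism and kit. Process a few samples both ways, alongside unspiked milk and milk spiked before adding ethanol. Retain depletion if it lifts target reads per million distinctly above both the undepleted value and background.

Sequence a blank for every kit, as reagent DNA can resemble enriched Pseudomonadaceae or Burkholderiaceae. Finally, reserve undepleted material, because resistance genes and some bacterial families can decline with treatment.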